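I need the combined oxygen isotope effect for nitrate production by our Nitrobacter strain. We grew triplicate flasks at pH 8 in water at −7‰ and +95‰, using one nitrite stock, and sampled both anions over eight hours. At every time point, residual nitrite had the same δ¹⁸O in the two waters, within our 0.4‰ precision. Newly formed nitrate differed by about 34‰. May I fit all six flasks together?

Yes. Separate fits across graded waters are needed when cells rapidly swap oxygen between nitrite and water, because errors in describing that exchange can make fitted effects depend on the label. Your nitrite stayed the same in waters about 100‰ apart, so exchange was negligible. The nitrate difference is just what one water-derived oxygen in three should give.

Fit the six flasks jointly, using δnew nitrate ≈ ⅔δnitrite + ⅓δwater − E within your mass balance. Report the shared combined effect E with its uncertainty after the ordinary residual checks.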